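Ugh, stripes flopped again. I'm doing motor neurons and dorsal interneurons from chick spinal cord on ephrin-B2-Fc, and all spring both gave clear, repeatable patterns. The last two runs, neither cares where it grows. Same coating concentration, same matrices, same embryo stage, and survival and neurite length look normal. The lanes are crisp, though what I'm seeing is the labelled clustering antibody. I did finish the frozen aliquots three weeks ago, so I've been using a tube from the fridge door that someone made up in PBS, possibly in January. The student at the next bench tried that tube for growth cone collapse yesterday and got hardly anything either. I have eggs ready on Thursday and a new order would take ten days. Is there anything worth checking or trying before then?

The fridge tube has very probably lost activity, given the timing and the failed collapse assay. Crisp lanes only show that the antibody printed, and months in PBS can leave ephrin aggregated, degraded or stuck to the tube.

Order today, then try these before Thursday:

- Ask neighbouring labs for a frozen aliquot of ephrin-B2-Fc, and ask the supplier about faster shipping. Ephrin-B1-Fc could serve as a positive control for EphB responses, but won't replace your experiment.
- Compare borrowed and fridge protein in the student's collapse assay, at about 1 µg/ml preclustered for 30 minutes, alongside Fc. Collapse with only the borrowed protein settles it.
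- If both fail, try fresh clustering antibody, especially if you two share a stock.

On Thursday, run borrowed protein at your usual concentration, with one dish of the old tube and an Fc control. If you can't borrow any, delay incubating the eggs if they haven't been set (about a week at 13 to 16°C is fine), or rebook them. I wouldn't raise the dose of the old tube, because even a pattern wouldn't be comparable with your spring data.

Freeze the new batch in single-use aliquots at -80°C, and record the last two runs as suspected reagent failures.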